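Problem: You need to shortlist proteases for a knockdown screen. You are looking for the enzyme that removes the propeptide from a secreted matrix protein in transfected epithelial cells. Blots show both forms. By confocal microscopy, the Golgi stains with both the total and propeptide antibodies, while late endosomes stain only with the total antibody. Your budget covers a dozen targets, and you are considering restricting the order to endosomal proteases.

**Possible trap:** Those endosomes may hold intact precursor whose propeptide is buried or bound by a partner. Denaturation would expose it on a blot, so your bands cannot validate the images. You could spend the budget on the wrong compartment.

**Check before ordering:** Stain cells that make precursor but show no cleaved band on a reducing blot. Parental cells may qualify, and inhibitor-treated cells need the same blot check. Keep staining and imaging identical across at least three independent cultures per line. For each antibody, compute 100 × standard deviation / mean from summed cytoplasmic stacks, leaving out nuclei, and the three-dimensional Pearson correlation with an endosome marker.

**Action:** If the antibodies still disagree without cleavage, or no control exists, record the endosomal form as undetermined and do not narrow the list from these images. If they disagree only in cleaving cells, blot isolated endosomes to confirm. Even then, cleavage could have happened upstream.

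**Limit:** Support for epitope masking is indirect. Use knockout cells to exclude off-target endosomal staining.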